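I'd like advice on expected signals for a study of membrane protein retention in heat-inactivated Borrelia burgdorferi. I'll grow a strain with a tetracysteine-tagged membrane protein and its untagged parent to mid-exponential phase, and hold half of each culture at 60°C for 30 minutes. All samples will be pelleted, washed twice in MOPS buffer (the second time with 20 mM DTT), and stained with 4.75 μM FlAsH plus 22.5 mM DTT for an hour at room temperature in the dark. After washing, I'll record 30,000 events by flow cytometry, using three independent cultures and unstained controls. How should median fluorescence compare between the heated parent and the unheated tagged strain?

My first thought is that the parent has no tetracysteine motif and should be dim, but that assumes heating leaves background binding unchanged. Thirty minutes at 60°C will damage membranes and unfold proteins, giving FlAsH easy access to exposed thiols and hydrophobic aggregates. Dead cells tend to retain this dye strongly, and weak binding across much of the proteome can outweigh specific binding to one tagged protein.

I wonder whether the DTT rescues this. At 22.5 mM it should compete well against stray thiols and keep intact parent cells fairly dim, but it does little against hydrophobic retention of the dye. Unstained controls won't reveal that either, since they only measure autofluorescence.

I therefore expect the heated parent to be bright, with a median plausibly matching or exceeding that of the unheated tagged strain, although the exact ranking depends on tag abundance and needs measuring. Fluorescence after heating would not by itself show protein retention. I'd compare tagged and parent cells within each treatment, and try a dithiol wash such as BAL to lower background. If the two heated samples overlap, I'd measure retention by immunoblot or in-gel FlAsH detection of the tagged band in pellets and supernatants.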